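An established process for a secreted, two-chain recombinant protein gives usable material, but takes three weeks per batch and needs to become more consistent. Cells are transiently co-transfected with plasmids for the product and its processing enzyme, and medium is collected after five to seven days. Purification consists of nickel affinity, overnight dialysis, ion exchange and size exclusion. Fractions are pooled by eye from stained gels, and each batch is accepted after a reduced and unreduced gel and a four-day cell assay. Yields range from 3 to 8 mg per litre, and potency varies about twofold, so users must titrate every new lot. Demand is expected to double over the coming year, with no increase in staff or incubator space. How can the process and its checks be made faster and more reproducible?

I would move to a stable pool expressing both product and enzyme, since variable co-transfection, and hence processing, is the likeliest source of inconsistency.

1. Compare retained lots by reduced densitometry and intact mass to see whether cleavage tracks potency. If so, consider finishing cleavage in vitro.
2. While selecting the pool, fix the plasmid ratio, cell density and harvest day. Use high-density suspension culture to save space.
3. Replace dialysis with a desalting column, and pool by fixed UV thresholds. Drop size exclusion only if aggregates, residual enzyme and potency remain acceptable.
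4. Make fewer, larger lots from frozen harvests.
5. Assign potency against one aliquoted reference, so users can dose by units. Release on cleavage, analytical size exclusion and a rapid functional assay once these predict the cell assay across several lots.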